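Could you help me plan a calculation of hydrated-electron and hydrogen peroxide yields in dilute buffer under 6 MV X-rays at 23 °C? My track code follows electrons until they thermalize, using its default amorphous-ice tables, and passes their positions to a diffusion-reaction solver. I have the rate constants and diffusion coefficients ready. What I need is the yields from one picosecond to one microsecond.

Fix the starting positions first. Ice elastic values scatter too weakly for liquid water, especially below 20 eV, so electrons land too far out and you underestimate early recombination. Rescaling won't cure every energy.

Switch to liquid-derived elastic mean free paths, using σ_el = 1/(nλ_el) with n = 33.4 nm⁻³, and sample deflections from their matching (dσ/dΩ)sin θ. Other groups have had mixed results, so before computing yields, check your distances against both photoinjection data below 2.5 eV and the radiolysis root-mean-square separation of 7–8 nm at 8–14 eV.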